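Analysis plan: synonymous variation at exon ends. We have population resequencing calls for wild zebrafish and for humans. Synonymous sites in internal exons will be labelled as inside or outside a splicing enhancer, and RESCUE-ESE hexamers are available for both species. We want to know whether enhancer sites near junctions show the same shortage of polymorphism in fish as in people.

The site labels will be validated before any variants are counted. Most zebrafish hexamers are rich in C, poor in A, and favour amino acids that fish exon ends avoid, although those ends resemble mammalian ones. Labels drawn from them could make equal constraint look unequal.

We will first tabulate base composition for shared hexamers, species-specific hexamers, coding sequence and verified enhancers. Next, using codon-trimmed half exons, we will fit each amino acid's frequency against distance from the junction across codons 2 to 34. Separating the twofold and fourfold blocks of serine, leucine and arginine gives 23 slopes per end.

Each group's codon count across all hexamer frames will become a Z score, (observed − expected) / standard deviation, using random lists drawn at genomic codon frequencies. Scores should rank-correlate negatively with slopes.

If a list fails both checks while the species' slopes agree, we will label both genomes with the shared hexamers and again with the human list. Neither substitute is established in fish, so both must pass the correlation check. Suspect motifs will be tabulated separately, and list-dependent differences will remain uninterpreted.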